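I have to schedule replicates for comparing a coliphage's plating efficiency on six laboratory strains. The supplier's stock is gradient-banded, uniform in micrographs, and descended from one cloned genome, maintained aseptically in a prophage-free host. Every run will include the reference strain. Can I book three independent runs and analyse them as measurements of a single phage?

Daily variation in the lawns is covered by normalising to each run's reference.

Pooling does assume that a uniform preparation contains one kind of thing, and physical measurements can give different things the same value. A six-subunit protein can leave a sizing column just where a four-subunit one is expected. With environmental phages, two similar-looking kinds can remain together despite three plaque purifications and banding. I would assign hosts only to such a stock until de novo assembly, and specific PCR if needed, had shown its contents.

That problem needs a second phage to have entered, though. This lineage began with one cloned genome, and its host has no prophage to contribute. There was never a wild mixture to separate.

I'll book three days with fresh cultures, plate duplicate dilutions, divide each titre by the reference titre, and report the efficiencies as this phage's own.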